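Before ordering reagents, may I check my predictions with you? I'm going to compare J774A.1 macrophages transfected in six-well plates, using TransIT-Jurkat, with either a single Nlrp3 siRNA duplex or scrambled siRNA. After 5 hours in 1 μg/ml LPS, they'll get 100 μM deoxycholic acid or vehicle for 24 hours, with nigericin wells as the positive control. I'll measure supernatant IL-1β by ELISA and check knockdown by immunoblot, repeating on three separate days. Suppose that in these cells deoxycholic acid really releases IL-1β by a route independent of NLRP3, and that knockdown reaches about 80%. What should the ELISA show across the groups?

I'll start with what each stimulus needs. LPS builds up pro-IL-1β, and J774A.1 cells have the ASC and caspase-1 needed to process it. Nigericin acts through NLRP3, so it should be sensitive to the knockdown. On your assumption, deoxycholic acid bypasses NLRP3, so removing 80% of that protein should leave its effect intact.

I wonder first whether the remaining 20% could sustain the nigericin response. Inflammasome output isn't proportional to NLRP3 abundance, and a long exposure could let the depleted cells catch up. Still, NLRP3 is normally a limiting component, so I'd expect a clear reduction with a conventional exposure of about 30–60 minutes. I'd check the knockdown after LPS, since priming induces NLRP3.

Could the single duplex reduce priming or viability through an off-target effect? That would lower IL-1β with either stimulus and mimic NLRP3 dependence. It would need a substantial, sequence-specific effect, because both arms share the transfection reagent, and nothing here makes that likely. Probing the same lysates for pro-IL-1β would check it.

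I also consider whether deoxycholic acid might lyse cells and spill precursor that the ELISA detects. At 100 μM it is far below its millimolar micellar range, so wholesale detergent lysis is unlikely. Some toxicity over 24 hours is possible, but it should affect both siRNA groups similarly.

So I expect low IL-1β in both LPS-plus-vehicle groups, and a rise with deoxycholic acid that is about the same with Nlrp3 siRNA as with scrambled siRNA. Nigericin should give a strong signal in scrambled cells and a markedly lower one after knockdown, though probably still above vehicle. Include nigericin under both siRNA conditions, because that contrast shows the knockdown was functionally sufficient and makes the unchanged deoxycholic acid response meaningful.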